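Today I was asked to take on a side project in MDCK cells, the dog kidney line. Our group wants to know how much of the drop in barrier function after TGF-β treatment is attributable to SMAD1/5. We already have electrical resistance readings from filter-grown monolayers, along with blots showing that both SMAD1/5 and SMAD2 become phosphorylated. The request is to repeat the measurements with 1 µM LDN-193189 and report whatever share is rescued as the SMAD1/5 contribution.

That share could come out too small. A dose of LDN-193189 sufficient for BMP4 can leave TGF-β-driven SMAD1/5 phosphorylation partly intact, so a weak rescue might just reflect a weak block. Perhaps the inhibited ACVR1 keeps recruiting substrate for TGFBR1, though that isn't established.

I should pair the 1 µM LDN-193189 with a little SB-431542, starting at 0.125–0.25 µM. Those amounts come from human and mouse mammary cells, so I can't assume they suit dog kidney. The titration has to come before any resistance work.

First I'll find when phosphorylation peaks. At that time I'll compare resting monolayers with TGF-β-treated ones given vehicle, either compound, both, or 10 µM SB-431542, and I'll check the LDN-193189 against BMP4. For each normalized phosphoprotein, the surviving fraction is (inhibited − unstimulated) / (TGF-β alone − unstimulated).

I'll use the least SB-431542 that lets the pair erase the SMAD1/5 response while barely touching SMAD2. If ID1 and ID3 induction collapses and JUNB induction holds, I can move on to the barrier measurements.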